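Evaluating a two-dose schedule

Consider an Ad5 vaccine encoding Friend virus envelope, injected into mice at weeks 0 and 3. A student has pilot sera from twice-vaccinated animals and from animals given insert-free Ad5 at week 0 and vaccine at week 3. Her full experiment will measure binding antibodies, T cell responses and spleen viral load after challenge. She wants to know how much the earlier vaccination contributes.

The answer requires mice that meet Ad5 for the first time at week 3. Earlier exposure usually suppresses antibody and CD8 responses to an encoded antigen, so an insert-free control tends to exaggerate the benefit of priming. Friend virus antibodies are an unexplained exception and can rise instead, making the same control understate it. That evidence is thin, comes from one mouse strain and is not consistent across laboratories, so she must measure the direction herself.

She needs four matched arms: vaccine twice (A), buffer then vaccine (B), insert-free vector then vaccine (C), and buffer twice (D) as the challenge baseline. On mean log titers, the total priming effect is A − B. It divides into a vector effect, C − B, and an antigen-specific effect, A − C.

Antibodies, T cells and viral load each need their own C − B estimate, confidence interval and two-sided test. Anti-Ad5 serology confirms exposure. Undetectable virus in both A and C cannot establish equivalence, and a blank CD8 assay says little because this envelope has no known CD8 epitope.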